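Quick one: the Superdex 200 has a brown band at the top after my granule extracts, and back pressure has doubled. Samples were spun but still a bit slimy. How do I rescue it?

It's probably fouled with extracellular polymers and bound haem proteins, and an alkaline wash often rescues it. First run the system without the column to check that the pressure isn't coming from the inline filter or tubing.

Disconnect it from the detector and reverse the flow, if your column's instructions allow. At about a quarter of normal flow, staying below the pressure limit, run one column volume of water, one of 0.5 M NaOH, then two of water and at least two of buffer, until the pH returns to normal. Work at room temperature and don't leave it in alkali.

If pressure stays high, replace the top filter. If the band persists, try 30% isopropanol at low flow for lipids, or 1 mg/mL pepsin in 0.1 M acetic acid with 0.5 M NaCl overnight for protein, followed by water and another NaOH wash. As a last resort, remove the top 2 to 3 mm of resin and lower the adapter. A faint stain is acceptable if pressure recovers and an acetone test gives a narrow, symmetrical peak.

For future extracts, treat with DNase and magnesium, spin at 100,000 g for an hour and filter at 0.22 µm. Anything still slimy should go through a cheap ion exchange step first, as whatever clogs a syringe filter will clog the column.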